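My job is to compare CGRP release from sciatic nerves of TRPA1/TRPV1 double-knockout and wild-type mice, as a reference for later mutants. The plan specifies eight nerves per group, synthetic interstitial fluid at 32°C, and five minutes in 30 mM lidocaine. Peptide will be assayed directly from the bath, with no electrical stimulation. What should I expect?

Anyone would ask whether an anaesthetic will silence the nerve, but I am stimulating chemically and need no conducted action potentials.

What bothers me is that I remove one mechanism and then measure only what accumulates at the end. If another mechanism makes the same thing, the missing one appears to have done little. I remember this from annexin A2 on cultured cells. Two proteases trim it to almost the same size, so inhibiting either leaves a band that seems to clear that enzyme of blame.

My equivalent of the band is CGRP, and lidocaine does have another way to release it. At 30 mM, secretion occurs without either channel, partly through calcium from internal stores. Wild-type release is also lower than at 10 mM, which I couldn't have deduced and can't explain. I therefore expect similar groups, inviting the false conclusion that neither channel matters.

Unlike the second protease, this route can simply be left unrecruited. At 10 mM, losing either channel removes over 90% of release, and losing both abolishes it. I will change the plan to 10 mM, using 2.71 mg/mL anhydrous lidocaine hydrochloride at pH 7.4. Each nerve will get two five-minute baselines and one five-minute stimulus, and I will subtract the second baseline.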